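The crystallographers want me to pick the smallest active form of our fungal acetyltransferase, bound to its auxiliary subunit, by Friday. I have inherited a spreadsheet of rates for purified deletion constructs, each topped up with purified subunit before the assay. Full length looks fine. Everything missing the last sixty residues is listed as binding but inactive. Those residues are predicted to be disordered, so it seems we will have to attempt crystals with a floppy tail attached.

Before choosing a boundary, I need to know whether those inactive entries reflect the deletion or the preparation. All these enzymes were made without their subunit. If it shields a sticky surface, the tailless ones may need it from the moment of synthesis, even though full length recovers afterward. Binding doesn't prove that they are healthy. I could be committing us to months with a tail we don't need.

I'll ask for more time and put each deletion, plus full length, into a dual-expression vector with the subunit. I'll purify through an N-terminal enzyme tag and gel filter, using ion exchange if several stoichiometries appear. Then I'll compare these complexes with fresh mixtures at matched enzyme and saturating subunit, scaling each to its own full-length reference. Subunit alone and a co-expressed dead mutant will be my blanks.

I'll hand over the shortest clean complex with reasonable substrate kinetics, specifying co-expression if it needs that. If unaggregated tailless complexes are inactive too, the tail stays. Rescue is sparsely documented and may be partial, so I won't promise it.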